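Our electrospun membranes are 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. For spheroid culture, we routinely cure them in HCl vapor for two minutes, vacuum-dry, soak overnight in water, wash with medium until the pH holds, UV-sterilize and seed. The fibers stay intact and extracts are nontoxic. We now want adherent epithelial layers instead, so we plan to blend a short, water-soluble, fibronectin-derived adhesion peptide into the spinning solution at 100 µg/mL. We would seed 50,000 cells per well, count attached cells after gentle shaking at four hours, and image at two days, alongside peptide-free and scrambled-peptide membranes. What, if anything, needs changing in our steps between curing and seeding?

For cells to attach through the peptide, it must still be anchored to the fibers at seeding. Your loading is about 0.1% of polymer mass, which could suffice if it stays. Intact fibers and nontoxic extracts show that your routine preserves the polymer and clears harmful residues, but a short, soluble peptide could leave with those residues.

Would curing anchor it? Glutaraldehyde reacts with amines, but HCl vapor favors acetal formation with the vastly more abundant PVA hydroxyls while leaving peptide amines protonated and poorly reactive. Any simple imines that form can hydrolyze in water. Some peptide might bind, but I would not rely on it.

Physical trapping looks no safer. Even with diffusion a thousand times slower than in water, a small peptide would cross a swollen submicron fiber in seconds, and your soak lasts all night. Poly(acrylic acid) might hold a positively charged peptide in water, but the salts in medium would weaken that attraction.

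I therefore expect substantial loss before seeding, although it has not been measured. All three membranes could then show equally poor attachment, just as they would if the peptide were inactive, so your controls could not explain the failure. Shortening the washes would risk leaving acid and glutaraldehyde behind, and peptide released during culture could compete for the cells' integrins.

Keep the cure, drying and overnight soak, but move the peptide out of the spinning solution and couple it covalently after the soak. Activate the poly(acrylic acid) carboxyls with EDC/sulfo-NHS, rinse, and add peptide bearing a free amine outside its binding motif. Then quench, wash with medium until the pH holds, UV-sterilize and seed, taking both control membranes through the same chemistry. Before committing cells, use a labeled batch to confirm that peptide remains after the final wash.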